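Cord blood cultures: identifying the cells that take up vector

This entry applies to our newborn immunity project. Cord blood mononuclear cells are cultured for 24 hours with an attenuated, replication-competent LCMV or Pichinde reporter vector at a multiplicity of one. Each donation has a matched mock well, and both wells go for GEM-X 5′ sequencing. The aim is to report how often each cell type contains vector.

1. Leave the kit's oligo-dT primer as supplied. It captures these vectors' RNAs despite their missing poly(A) tails, so designing replacements usually just costs time.
2. Obtain at least 30,000 reads per cell, because shallow sequencing misses cells with little vector RNA.
3. Align all wells to a human reference that includes NP, GP, L, Z and the reporter as annotated coding sequences. This matters most, as the default reference cannot count them.
4. Divide cells with any vector gene by total cells for each donation and type, since lymphocytes dilute pooled figures. As a guide, about a third of monocytes score positive in peripheral blood cultures.
5. Confirm that mocks are clean, then inspect empty droplets and lymphocytes from exposed wells, where ambient RNA would appear. Tighten the threshold if needed.
6. Run reporter flow on the first donation, because performance in cord blood is unestablished. Turn to custom primers only if flow is convincing and counts remain poor.
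7. Describe cells as vector RNA-positive, because detection does not demonstrate productive infection.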